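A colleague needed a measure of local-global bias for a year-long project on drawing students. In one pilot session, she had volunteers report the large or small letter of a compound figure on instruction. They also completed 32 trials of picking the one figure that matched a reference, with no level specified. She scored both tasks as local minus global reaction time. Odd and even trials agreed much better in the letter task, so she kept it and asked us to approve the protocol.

The matching task should go back in. Retest correlation is approximately stability × √(reliability₁ × reliability₂), where stability is the correlation between error-free scores across sessions. Her pilot says nothing about stability, which differs enough between these tasks to reverse her ranking.

Instructed-level bias can be very consistent within a sitting yet retest at only 0.3-0.4, probably because temporary states affect both halves. Undirected matching can retest around 0.6-0.7, even when scored by reaction time. Its weak split-half is no ceiling, since halving 32 trials leaves at most eight responses per median, and the estimate stays uncertain after correction.

Evidence for the matching reaction-time forecast is thin, so she should check it. She should interleave about 32 single-match trials with 32 free-choice trials and run both tasks twice, a week apart. She can then correct each split-half h with 2h/(1+h), solve for stability, and bootstrap participants for intervals. If matching retests at or above its low split-half, she should lengthen it. Lengthening the letter task cannot make it stable.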